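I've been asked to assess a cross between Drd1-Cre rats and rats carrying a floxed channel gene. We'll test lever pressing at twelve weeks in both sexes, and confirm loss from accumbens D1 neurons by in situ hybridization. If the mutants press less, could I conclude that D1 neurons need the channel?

One marker decides which cells get altered, and I'd be taking its exclusivity on trust. Markers often reach populations nobody surveyed, whose contributions then go to the intended one. CD4, absent from B cells by mouse convention, stains many rat spleen B cells and inflates T-cell counts.

If our driver affects D2 neurons, I'd be crediting their part to D1. In mice, GENSAT Drd1-Cre can remove a floxed gene's mRNA from most accumbens shell D2 neurons. That rests on one gene, so for rats it's only a suspicion.

To settle it, I'll co-label Drd1 and Drd2 and compare each population with Cre-negative littermates. I'll ask for germline-null tissue too, since a probe aimed at deleted exons can score a fifth of null cells positive. A D1-specific claim needs D1 signal at the null level and D2 signal at the Cre-negative level.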